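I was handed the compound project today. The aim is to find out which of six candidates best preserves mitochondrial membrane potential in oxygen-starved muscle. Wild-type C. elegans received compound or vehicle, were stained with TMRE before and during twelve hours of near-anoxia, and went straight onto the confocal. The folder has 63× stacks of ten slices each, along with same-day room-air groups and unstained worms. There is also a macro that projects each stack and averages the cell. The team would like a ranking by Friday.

What catches my eye is twelve hours of near-anoxia with the dye present. Even wild-type muscle forms mitochondrial protein aggregates under those conditions, and TMRE stains them as puncta. The macro would score them as potential, and a maximum projection would give them extra weight. A compound that prevents aggregation could then rank below one that does nothing.

If puncta cover a fraction f of my mask at r times the surrounding brightness, the mean rises by f(r − 1). Supposing 5% coverage at fivefold brightness, I would read 20% too high. The real bias is unmeasured, so I need to see how much it matters here.

I will start with unsaturated, in-focus slices and subtract a constant background taken from the unstained worms. With no independent mitochondrial marker, I must segment loosely enough to keep the faint, depolarized stretches.

Then comes the essential part, which is taking the puncta out. I will mark some images by hand with the labels hidden, and adjust size, roundness and contrast against the neighboring mitochondrion until the detector agrees with me. Those settings stay frozen for every treatment. I will grow each spot by about one optical resolution width and delete it from the mask.

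Each worm's score will be the median of the surviving pixels, which tolerates a few missed spots, divided by that day's room-air control value. Puncta per field and excluded area fraction get their own columns. Projections are fine for the counting.

Before ranking anything, I will look at overlays, expecting almost nothing removed from the room-air worms. I will also see whether the order changes without exclusion or with other detector settings. Since I could be discarding polarized fragments, I will ask for an aggregate reporter strain to test the detector. Finally, I need an FCCP group to confirm that the retained signal collapses. I will note whether the puncta persist, since their dependence on potential is unknown.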